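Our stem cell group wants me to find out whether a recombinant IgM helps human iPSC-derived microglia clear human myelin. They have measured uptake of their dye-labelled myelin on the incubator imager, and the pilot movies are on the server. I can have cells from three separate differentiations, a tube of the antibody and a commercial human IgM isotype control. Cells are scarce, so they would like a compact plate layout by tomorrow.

Most people would save cells by running just antibody and isotype. I cannot interpret that layout, because a gap could mean either that the antibody raised uptake or that the isotype lowered it. Control IgM can suppress the day-long myelin signal, and losing a third would make an inactive antibody look 1.5-fold better. That behaviour is known from only one product in one laboratory, so I must measure whether it happens in these human cells.

First, vehicle wells go on every plate beside both antibodies, all containing cells and myelin. I will remove preservatives, match buffers and include 0.5% serum that has not been heat-inactivated, as enhancement may need complement. Any leftover wells get both IgMs at 20 and 80 µg/mL.

Next, I will image every two hours for a full day, because some cells take over ten hours to show differences. Integrating the background-subtracted curves gives me T for test, C for control and V for vehicle.

Then each differentiation supplies its own T/V, C/V and T/C. I will build confidence intervals from the logs across differentiations, convert back and report all three. With a dose series, I will also test whether each IgM's vehicle-normalized slope differs from zero.

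The decision rests on T/V, whose whole interval must exceed 1 before I write that clearance increased. T/C must pass as well before I credit this particular antibody. If T/C alone passes, I have not shown stimulation, and C/V tells me whether suppression made the gap.

Finally, a control that strays from vehicle earns a repeat with another nonbinding IgM. I will check that any gain is lost on unrelated membranes and reduced by Fc blockade. Cytochalasin D removes basal uptake too, so it verifies only internalization. A CNPase blot of lysates will provide confirmation, with its own C/V, since the control can behave differently across readouts and durations.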